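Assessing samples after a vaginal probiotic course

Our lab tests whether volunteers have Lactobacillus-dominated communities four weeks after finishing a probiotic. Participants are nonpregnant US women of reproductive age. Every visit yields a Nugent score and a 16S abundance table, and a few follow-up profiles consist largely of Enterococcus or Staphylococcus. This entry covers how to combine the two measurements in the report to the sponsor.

1. Harmonize taxon names with VALENCIA's reference centroids, because fixed references keep subtype labels comparable across visits.
2. Calculate the Yue–Clayton similarity, θ = Σpq / (Σp² + Σq² − Σpq), where p and q are sample and centroid proportions. Take the best match, and review low or nearly equal values because those assignments are uncertain.
3. List Enterococcus-dominated IV-C2 and Staphylococcus-dominated IV-C4 individually, because pooling all IV-C subtypes hides their differing scores.
4. Expect these two to score 0–3 most often. Awarding four points for missing lactobacilli and none for cocci leads to a forecast of 4–6, which is usually a category too high.
5. Never report their low scores as Lactobacillus dominance. The smear scale was not designed for these organisms, and doing so would overstate the probiotic's success. An acidic pH cannot settle the matter, since it also occurs in both subtypes.
6. Cross-tabulate subtypes and blinded scores, giving numbers of women and of samples, because the expectation rests on sparse evidence and repeat visits are not independent.
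7. Recount rods and cocci separately on unexpected slides, because other Gram-positive cells might have been taken for lactobacilli.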